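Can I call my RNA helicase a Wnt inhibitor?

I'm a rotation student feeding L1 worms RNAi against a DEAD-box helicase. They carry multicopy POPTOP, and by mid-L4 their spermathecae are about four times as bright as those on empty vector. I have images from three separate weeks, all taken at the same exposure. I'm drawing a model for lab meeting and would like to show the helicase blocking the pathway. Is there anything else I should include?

Best answer: Drawing that inhibitory bar now could put your helicase on the wrong side of the pathway. LIT-1 promotes signaling by driving POP-1 out of the nucleus, yet losing it makes POPTOP two to three times brighter in the L4 gonad. This array can rise along with nuclear POP-1, so an export defect could produce your images too.

Here is how to find out.

1. Calibrate your strain, since not every lab sees the same behavior. Expect sys-1 RNAi to dim it roughly tenfold and a temperature-sensitive lit-1 mutant, shifted for the last day, to brighten it. Subtract background, divide by matched controls, and set your cutoff from their scatter.
2. For now, label the slide "knockdown raises POPTOP."
3. Clone the helicase fragment into one vector with a pop-1 or sys-1 fragment. The increase should vanish. That shows dependence on those factors, but it doesn't show that natural targets went up.
4. Give priority to imaging GFP::POP-1 and LIT-1::GFP in the spermatheca. More nuclear POP-1 and less LIT-1 point toward poor export. A whole-worm Western could miss this.
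5. Count seam cells, which matters just as much. There are normally 16 per side. Fewer suggests the unsignaled anterior fate, while lost POP-1 repression gives around 40. Your L1 feeding may miss this, so feed the mothers, weakening the RNAi if the helicase is essential.
6. In seam sisters, divide posterior nuclear GFP::POP-1 by anterior. About 0.75 is normal, and nearly 1 means asymmetry is lost.
7. If nuclear POP-1 rises and seam cells drop, draw the helicase as probably restraining POP-1 and possibly promoting signaling. If nothing corroborates the reporter, leave it unassigned.

Bear in mind that the POP-1 link is correlative, and extra SYS-1 hasn't been ruled out. Seam cells also speak only indirectly for the gonad, and both too little and too much LIT-1 reduce them, so read the counts beside your POP-1 images.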